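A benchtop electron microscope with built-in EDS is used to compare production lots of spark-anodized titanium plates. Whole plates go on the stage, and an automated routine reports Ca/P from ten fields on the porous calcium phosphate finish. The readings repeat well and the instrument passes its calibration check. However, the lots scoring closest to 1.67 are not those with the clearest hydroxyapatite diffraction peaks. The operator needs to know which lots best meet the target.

The likely cause is measuring from above. Whatever the instrument, a rough, layered finish violates the assumption of a flat, uniform specimen. Ratios may come out as much as 0.5 or so above those from sections. Adding fields will not remove this bias, and a correction factor fails because the bias depends on the coating.

To resolve it, sacrifice plates from each lot. Cut them perpendicular to the face, mount them in conductive resin, and polish with diamond followed by colloidal silica. Verify that the coating edge is intact. Collect three or more line profiles from the titanium outward at 12 kV and 5,000–10,000×, borrowing another microscope if necessary.

Mark the surface where calcium and phosphorus fall away into resin, and average the 2 µm just beneath it, skipping pores. Stop short of the titania-rich layer, and use 0.5 µm if the coating is only about 1 µm thick. Compute each profile's ratio from its mean Ca and mean P atomic percentages, then compare lot means and spreads.

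Confirm the fix by checking whether the new order follows diffraction, as absolute accuracy has not been established. Keep the automated readings on file, since wet preparation can leach calcium salts.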